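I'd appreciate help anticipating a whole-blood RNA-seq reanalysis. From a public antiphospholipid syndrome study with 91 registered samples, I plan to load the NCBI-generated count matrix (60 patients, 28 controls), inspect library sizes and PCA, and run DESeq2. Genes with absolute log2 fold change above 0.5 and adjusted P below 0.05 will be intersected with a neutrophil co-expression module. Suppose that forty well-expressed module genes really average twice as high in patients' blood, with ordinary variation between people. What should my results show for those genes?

Let's put the signal next to the noise. A doubling is a log2 fold change of 1. If we take a rough between-person standard deviation of 0.7 to 1 on that scale, 60 patients and 28 controls give us a standard error of about 0.16 to 0.23. Our effect sits four to six standard errors above zero and two to three above the 0.5 cutoff. For well-expressed genes, counting noise adds little.

We might worry about the three registered samples missing from the matrix. NCBI's pipeline can omit samples that fail its processing requirements, and it is worth seeing which these were. But suppose all three were controls and each sat a full log2 unit from the other controls. Restoring them would move the mean log expression of that group by only 3/31, or about 0.1. We have a margin of 0.5, so they would need to be extraordinary to change the result.

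Next we ask whether normalisation really cancels the other differences between the groups. Whole blood varies in globin content and cell composition, which changes each gene's share of the reads. DESeq2 uses the median ratio across thousands of genes, so neither a few dominant transcripts nor forty doubled genes will move it much. To lose our margin, we would need the typical gene to rise about 1.4-fold in patients too, and nothing here suggests that. More neutrophils in patients could explain the doubling, but it would still be a real difference in their blood.

So we should expect all or nearly all forty genes to show log2 fold changes near 1, mostly between about 0.6 and 1.4, with adjusted P values comfortably below 0.05, and to appear in the module intersection. Because they are co-expressed, their estimates will tend to run a little high or low together, and an unusually variable gene may miss. That shows higher abundance in whole blood, whether from more neutrophils or more expression per cell.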